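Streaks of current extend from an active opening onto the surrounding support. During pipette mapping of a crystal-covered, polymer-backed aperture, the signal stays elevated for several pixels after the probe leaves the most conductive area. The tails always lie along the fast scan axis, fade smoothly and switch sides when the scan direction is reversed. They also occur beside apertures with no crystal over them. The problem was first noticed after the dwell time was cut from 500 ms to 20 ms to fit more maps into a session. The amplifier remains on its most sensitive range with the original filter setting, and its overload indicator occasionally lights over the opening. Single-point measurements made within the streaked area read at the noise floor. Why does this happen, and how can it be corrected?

The amplifier is almost certainly still settling from earlier pixels. Its most sensitive range and filter respond too slowly for a 20 ms dwell, and overload recovery lengthens the tails.

Go down one gain range, or until the overload light stays off, and raise the filter cutoff to about 200 Hz, checking that the range supports that bandwidth. Wait at least five time constants before sampling, or ten after very large signals, and average only the end of each dwell. Forward and reverse lines over a bare aperture should then coincide.

If this is too noisy, return towards 500 ms and save time by mapping smaller areas. Repeat any overloaded maps, because clipped currents cannot be recovered.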